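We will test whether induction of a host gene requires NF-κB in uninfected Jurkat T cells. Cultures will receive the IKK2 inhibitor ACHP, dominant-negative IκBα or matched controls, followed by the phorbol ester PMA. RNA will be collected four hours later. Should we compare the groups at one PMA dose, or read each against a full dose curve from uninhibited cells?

Both blocks hit one pathway, so both could mislead if that pathway maintained the inducer itself. This can happen with HTLV-1 Tax, whose protein can dwindle in NF-κB-blocked T cells despite steady mRNA. Reports are mixed, so when Tax is your inducer, check its protein and compare at matched levels.

That problem needs an inducer that the cells must maintain. Yours is a chemical pipetted equally into each well, and these cells contain no Tax. One dose will do.

1. Choose a PMA dose that gives clear induction.
2. Include the usual unstimulated, vehicle and empty-vector controls.
3. Compare fold induction directly across independent replicates.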